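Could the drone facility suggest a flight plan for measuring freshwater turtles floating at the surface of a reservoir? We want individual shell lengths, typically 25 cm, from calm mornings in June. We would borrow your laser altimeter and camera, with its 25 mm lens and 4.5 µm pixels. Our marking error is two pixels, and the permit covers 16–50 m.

Since your scale comes from a measured distance, we checked the cost of getting close. A fixed ranging error takes up more of a short distance, and can outweigh the gain in detail. That is probably why dolphin lengths are two to three times more precise from 40–50 m than from 16 m, with altimeters rated at 0.1 m behaving more like 0.35 m.

Climbing only pays, however, while marking error is the smaller contribution. On a 25 cm shell, two pixels already amount to 2.3% at 16 m, matching the 2.2% from that larger height error. At 45 m, marking alone would contribute 6.5%. Fly low in the ordinary way, at 16 m, and measure the sharpest frames showing a level shell.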